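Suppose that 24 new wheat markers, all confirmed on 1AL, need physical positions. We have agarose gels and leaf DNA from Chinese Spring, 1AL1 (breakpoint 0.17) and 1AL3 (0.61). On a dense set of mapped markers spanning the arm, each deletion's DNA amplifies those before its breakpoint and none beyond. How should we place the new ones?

Any placement will depend on established stocks, which can bring surprises of their own. In Vibrio fischeri, a deletion used to make cultures less sticky can, for unknown reasons, make a regulator seem to repress a promoter that it barely affects. In wheat, line 1AL6 keeps some supposedly deleted markers, so distal loci get called proximal.

That error needs sequence to survive from beyond the stated break. These two DNAs show no such survival, and their losses nest.

Use ordinary presence/absence PCR, with Chinese Spring as the positive control. Assign markers present in both deletions to 0–0.17, those present in 1AL3 alone to 0.17–0.61, and those absent from both to 0.61–1.00.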